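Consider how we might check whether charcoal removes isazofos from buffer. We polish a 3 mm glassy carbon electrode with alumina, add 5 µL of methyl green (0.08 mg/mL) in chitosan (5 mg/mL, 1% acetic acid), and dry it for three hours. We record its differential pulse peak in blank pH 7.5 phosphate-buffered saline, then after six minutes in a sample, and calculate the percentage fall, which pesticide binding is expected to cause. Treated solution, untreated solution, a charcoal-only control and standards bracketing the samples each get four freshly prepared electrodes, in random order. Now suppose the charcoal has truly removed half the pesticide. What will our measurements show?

We will see a smaller percentage fall in the dye peak for the treated solution than for the untreated one, and the standards will convert this to about half the isazofos concentration. The fall itself need not be halved, since the calibration may not be proportional. The charcoal-only control should read close to zero pesticide.

We might wonder whether hand-cast films vary enough to blur this result, since some will hold more accessible dye and give larger peaks. However, we compare each electrode with its own blank reading, so differences in overall current largely cancel: peaks dropping from 10 to 8 µA and from 15 to 12 µA both give 20%. Remaining differences in film response add some scatter, which averaging four electrodes roughly halves, and random order keeps preparation drift from systematically favouring any solution. That residual scatter would have to be very large to conceal a twofold concentration difference, which is unlikely for films made to one recipe. We should therefore report roughly 50% removal, with the replicates supplying the uncertainty.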